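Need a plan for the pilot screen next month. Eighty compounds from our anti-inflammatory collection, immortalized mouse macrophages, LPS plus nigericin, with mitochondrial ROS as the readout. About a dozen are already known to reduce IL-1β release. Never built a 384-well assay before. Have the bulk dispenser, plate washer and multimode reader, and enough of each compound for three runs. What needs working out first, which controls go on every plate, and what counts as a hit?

Work out timing and cell loss first. Nigericin causes pyroptosis, so protective compounds retain more cells through washes and can appear to raise ROS.

- Start with 10,000 cells per well, LPS (200 ng/mL, three hours), then MitoSOX (2.5 µM, 20 minutes). Wash gently, add compounds (10 µM, 30 minutes), then nigericin (10 µM). Read kinetically without further washing, choosing a window before LDH release rises in parallel wells.
- Pilot with and without 5 mM glycine, present from an hour before nigericin through reading. It suppresses rupture while leaving gasdermin D pores active, which may widen your window. Keep it if LDH falls near MCC950 levels with baseline fluorescence unchanged.
- Give every plate DMSO-matched LPS-only and LPS/nigericin controls (16 each), plus antimycin A, MitoTEMPO, MCC950 and blanks. Avoid edges and aim for Z′ near 0.5 before spending compound, switching to imaging if necessary.
- Run twice, calling hits at 50% less induced signal in both, without toxicity or quenching. Save run three for dose responses and IL-1β.

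Your dozen known inhibitors need not lower ROS.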